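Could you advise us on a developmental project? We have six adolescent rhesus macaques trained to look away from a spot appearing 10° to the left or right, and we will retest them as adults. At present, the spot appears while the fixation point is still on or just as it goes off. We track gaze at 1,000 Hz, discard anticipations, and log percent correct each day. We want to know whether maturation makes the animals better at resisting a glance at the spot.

Change the timing before collecting your adolescent baseline. With your present trials, nearly all saccades will start over 150 ms after the cue, whereas capture in macaque gap tasks peaks near 100 ms. A better adult average could reflect weaker capture, fewer rule lapses or simply later responses.

1. **Elicit early saccades.** After about 1,000 ms of fixation, extinguish the point as the go signal. Allow movement immediately, even before the cue. Flash the cue for 100 ms, unpredictably mixing 100 ms gaps and occasional 200 ms gaps with your existing trials.

2. **Keep the anticipations.** These guesses establish the chance baseline.

3. **Pilot the coverage.** Calculate processing time as saccade onset minus cue onset. Adjust gaps and deadline to cover 0–300 ms, especially 70–170 ms, and extend the range if accuracy is still climbing. Plan several thousand trials per animal at each age.

4. **Score first saccades.** Those within 45° of the goal are correct, and those within 45° of the cue are errors. Report intermediate directions separately, because precision also matures.

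5. **Build tachometric curves.** Pool timing conditions and plot correct / (correct + errors) against processing time in sliding 20–40 ms bins for each animal and age. Fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid.

6. **Extract three scores.** Your primary score is recovery time, where the rising curve reaches 75%. Capture is the mean of max(0, 0.5 − accuracy) over a fixed early window. Lapse rate is one minus accuracy after each curve has flattened.

7. **Test their reliability.** Bootstrap trials for confidence intervals, check agreement across animals, and try other angular windows.

Train to stable performance at both ages, since practice can resemble maturation. Results from different laboratories are mixed, so verify that your curves start near chance and contain a well-sampled dip. Without enough early trials, you can estimate only the plateau.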